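A procedure that acts harshly on a sample can create the very forms that it then reports.

In one chromosome stain, a probe should bind only where a labelled DNA strand has been digested away. Fly testes fixed in strong acetic acid light up with no label at all, probably because acid damage lets the digesting enzyme into either strand.

In Western blotting, heating a membrane protein in the detergent SDS can make its molecules stick together. They form a sharp band that looks like a modified version made by the cell.

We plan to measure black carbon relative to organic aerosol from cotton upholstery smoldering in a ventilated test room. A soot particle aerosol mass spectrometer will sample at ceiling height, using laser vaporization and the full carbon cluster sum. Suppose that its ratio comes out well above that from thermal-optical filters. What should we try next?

Look for a step that could convert other material into apparent target, since that would raise the reading.

| Case | Treatment | Susceptible material | Misread as |
|---|---|---|---|
| Stain | Acid | Unlabelled DNA | Labelled chromosome |
| Blot | Hot detergent | Protein | Natural variant |
| Smoke | Laser | Organics | Soot |

Smoldering duff gives excess clusters, probably by laser charring. For cotton this is only a suspicion, but it would make the fabric seem too sooty.

The first two treatments can be softened, whereas soot detection needs the laser, so reprocess the spectra. Check whether C₅⁺–C₂₅⁺ approaches 90% of the cluster signal, with C₅⁺ prominent. Then recalculate black carbon from C₁⁺–C₄⁺ only, with a matching calibration and laser-on organics. If the suspicion holds, this ratio should come close to the filter value.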